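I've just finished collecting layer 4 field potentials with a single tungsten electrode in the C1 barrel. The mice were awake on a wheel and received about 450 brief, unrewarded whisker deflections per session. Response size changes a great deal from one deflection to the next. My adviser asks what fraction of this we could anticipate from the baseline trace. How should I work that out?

Above all, search widely for the band that best measures baseline synchronization in each session. Using the two seconds before each deflection, divide power between a and b Hz by power between 1 and 50 Hz. Try a few values of a beginning at 1, and sweep b from 5 to 40 or higher. Expect something near 1–27 Hz. The traditional 1–5 Hz reflects anesthetized cortex and could give your adviser only two-thirds of the attainable figure.

Pair each ratio with voltage level, meaning the −10 to 0 ms average minus the −1000 to −200 ms average, without backward filtering. From this pair, predict two principal component weights of the onset-zeroed first 25 ms. Regression is a sensible first try.

Compare bands by five-fold cross-validation within 70% of trials. On the untouched remainder, calculate variance explained for the winner and for 1–5 Hz, and state both bands.

The evidence base is small, so trust the improvement only if it clears two resampling standard errors and prediction disappears with shuffling. Your single electrode should suffice.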